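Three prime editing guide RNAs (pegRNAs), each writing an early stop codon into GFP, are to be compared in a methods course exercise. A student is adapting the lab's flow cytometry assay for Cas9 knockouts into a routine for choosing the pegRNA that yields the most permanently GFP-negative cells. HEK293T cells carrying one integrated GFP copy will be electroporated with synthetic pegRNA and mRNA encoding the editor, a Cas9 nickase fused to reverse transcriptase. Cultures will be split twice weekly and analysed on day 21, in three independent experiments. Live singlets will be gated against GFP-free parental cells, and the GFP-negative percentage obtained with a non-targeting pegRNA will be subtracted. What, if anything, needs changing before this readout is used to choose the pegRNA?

The cytometer will register live cells that lack green fluorescence, whatever the cause. What matters is whether a cell could be dark on day 21 without being permanently so, or permanently disabled yet still bright.

A successfully edited cell stays green until its existing GFP is degraded or diluted. HEK293T cells divide roughly daily, though, and even fifteen divisions dilute that protein more than thirty-thousandfold. With only one integrated copy, there is no second gene to keep the cell bright, and an edit initially present on one strand will have been resolved or segregated long before analysis.

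Temporary darkness could arise if the editor sat on the gene and obstructed transcription. Because you deliver mRNA and synthetic pegRNA, both the editor and its guide should disappear within days, leaving ample time for fluorescence to recover. Spontaneous silencing or loss of the transgene also gives dark cells, but the non-targeting control measures that background. Subtracting it slightly understates the editing rate, since some edits occur in already dark cells, but it scales all three results alike and preserves their order. Dead cells and debris are removed by your gating, and the parental cells define what negative looks like.

The main difference from a Cas9 knockout assay is that prime editing has one intended product, and flow cannot distinguish that stop codon from an indel or another disabling by-product. This would matter if you were ranking precise editing. You are choosing the pegRNA that gives the most permanently negative cells, however, so those by-products rightly count. Conversely, if readthrough or a downstream restart left an edited cell fluorescent, it would rightly count as a failure.

Three weeks of passaging could distort the proportions if dark cells grew differently, but GFP is dispensable, and any small benefit of losing it should apply to all three pegRNAs. Any guide-specific toxicity that depletes edited cells is part of the lasting yield you care about. Variation in electroporation will show up across the three independent experiments, and pegRNAs too close to separate can be treated as tied.

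Nothing needs changing. The readout measures the outcome you want to select for, so the student can use it as planned.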